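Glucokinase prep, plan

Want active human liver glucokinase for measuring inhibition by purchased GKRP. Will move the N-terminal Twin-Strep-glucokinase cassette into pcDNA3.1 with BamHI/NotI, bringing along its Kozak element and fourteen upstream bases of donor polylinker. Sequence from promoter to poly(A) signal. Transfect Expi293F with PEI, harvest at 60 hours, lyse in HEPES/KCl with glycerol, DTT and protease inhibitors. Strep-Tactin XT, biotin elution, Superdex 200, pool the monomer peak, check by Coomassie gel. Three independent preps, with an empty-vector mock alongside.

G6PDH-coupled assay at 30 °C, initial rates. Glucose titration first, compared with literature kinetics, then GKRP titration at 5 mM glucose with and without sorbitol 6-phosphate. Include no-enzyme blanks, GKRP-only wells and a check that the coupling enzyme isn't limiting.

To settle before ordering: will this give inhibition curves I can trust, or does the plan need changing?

The first thing I want to trace is whether this construct will make the intended protein. Fourteen bases of donor polylinker could matter if they contained an ATG, since an upstream start can divert ribosomes from the tagged reading frame. Nothing here suggests that they do, the cassette brings its own Kozak element, and sequencing from promoter to poly(A) signal covers that junction. A short extra stretch of untranslated leader is otherwise unlikely to affect expression.

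Next I wonder about contaminating activity. Expi293F cells contain hexokinases that would be saturated at 5 mM glucose and insensitive to GKRP, leaving a false floor under the inhibition curves. However, affinity capture should remove them, and gel filtration adds separation because they are about twice the size of glucokinase. The mock prep and glucose titration would expose meaningful carryover. Residual biotin from the medium is also a small concern, since the protein comes from harvested cells and Strep-Tactin XT tolerates modest amounts.

Could the tag interfere with regulation? GKRP binds the wide-open form of glucokinase at a surface that does not depend on a free N terminus, so I see little reason to cleave it. Glucokinase needs no liver-specific modification for activity, and DTT and glycerol suit an enzyme prone to oxidation. The comparison with known kinetics should reveal a badly behaved prep.

In the assay, glucose opposes GKRP binding, but 5 mM is below half-saturation and should leave both measurable activity and room for inhibition. Sorbitol 6-phosphate strengthens binding and avoids a weakness of fructose 6-phosphate, which contaminating isomerase can convert into substrate for G6PDH. The GKRP-only wells address background from the purchased protein, while the coupling check guards against a slow reporter reaction hiding inhibition.

I would go ahead and order as planned. I am fairly confident that the risk of misleading curves is low, because each plausible failure is either unlikely with these materials or would show up in a check already included.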